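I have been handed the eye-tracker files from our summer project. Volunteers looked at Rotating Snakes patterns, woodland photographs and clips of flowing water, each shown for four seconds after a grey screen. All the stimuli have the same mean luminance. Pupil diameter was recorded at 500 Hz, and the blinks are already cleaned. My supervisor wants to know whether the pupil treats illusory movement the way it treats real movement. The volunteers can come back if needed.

My first instinct is to skip the opening second as light reflex. But with luminance matched, categories can separate about 350-500 ms after onset. An illusion may briefly shrink the pupil while a clip widens it. If I average only the recovery, both could look like dilation, and I would answer the question wrongly.

So the window matters most. For each trial I will subtract the prestimulus diameter and average from 0 to 4 s, identically for all categories. The short shared response at the start will only dilute differences a little. If I want it out, I need pilot traces showing where the overlap ends on our monitor, probably near 350 ms.

A dip and a rebound can still average to nothing. I will therefore fit diameter = a + b × time over about 400-650 ms and compare b across categories within each volunteer. A negative b means constriction.

Four seconds is long enough to wash out a transient, so I am committing now to additional means for 0-2 s and 2-4 s. I will plot the complete traces and state whether removing the first second alters my answer. Any plateau needs checking in absolute millimetres, because a pupil near 8 mm can hardly widen.

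Would a dip mean they saw movement? I can't tell yet. I need a return session pairing each illusion with a version that looks still, alike in luminance, colour and shapes, and ideally in contrast and spatial frequency. After recording, I will have everyone rate the motion in every image. Then I can compare people who did and did not see the same image move, checking that they held their gaze equally steady.

The evidence for these timings is thin, and the reflex may outlast the overlap, especially if our images are brighter than the grey screen. I will write "stimulus-specific" unless the controls justify "perceptual".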